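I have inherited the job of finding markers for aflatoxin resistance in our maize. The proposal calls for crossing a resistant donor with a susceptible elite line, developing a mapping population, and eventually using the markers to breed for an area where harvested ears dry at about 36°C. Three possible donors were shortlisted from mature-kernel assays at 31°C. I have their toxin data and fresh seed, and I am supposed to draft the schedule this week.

Everything downstream rests on the donor. Markers will track whatever trait I measure, and so far that is resistance at 31°C. A few degrees higher, a kernel may stop protecting itself even though A. flavus can still make plenty of toxin. I could spend years accurately mapping something that does nothing on the drying floor.

The first item on my schedule is therefore a paired assay of the three donors and the elite line at 31°C and 36°C, the latter chosen to match local drying. I will use intact, viable kernels at equal moisture, one regional isolate, and triplicates on two occasions. On the log scale, I will test whether each donor's advantage changes with temperature. I want the donor whose poorer mean is best, and it must still beat the elite line when hot. Without such a donor, I should postpone the cross and keep looking.

I will also budget for scoring the progeny hot. Too few lines have been examined for me to assume that heat failure is either rare or usual.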